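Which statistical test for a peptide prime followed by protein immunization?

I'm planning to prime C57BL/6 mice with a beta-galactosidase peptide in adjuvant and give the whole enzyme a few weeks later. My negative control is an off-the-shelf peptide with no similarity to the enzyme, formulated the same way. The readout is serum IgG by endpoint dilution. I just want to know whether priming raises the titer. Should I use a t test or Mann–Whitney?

Neither will answer that with only those two groups. A gap could mean that your peptide pushed titers up or that your negative control pulled them down. Irrelevant peptides can cost you around half a log, or threefold, despite a clean homology search and no detectable T cells or antibodies after priming alone. You need mice whose priming injection contains adjuvant and no peptide.

Here is how I would do it.

1. Run test peptide (T), control peptide (C) and adjuvant only (A) side by side, with the same enzyme doses afterward. A buffer arm tells you what the adjuvant contributes. A second irrelevant peptide is worthwhile if you have the cages.

2. Work in log10 titers and size each arm at about 16s²/d² for 80% power. If you assume a standard deviation s of 0.5 and seek a difference d of 0.5, that means 16 mice, plus some for multiple testing.

3. Use one-way ANOVA with Tukey confidence intervals for T − C, T − A and A − C. The first is the sum of the other two, which is why it misleads by itself. Raise 10 to each difference to get a fold change.

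4. You have enhancement if T beats both A and C. You have suppression by the control if T is close to A and C is lower. With wide intervals, you don't know yet. If you skip A, all you can report is a difference, and you will need to rerun.

5. When the experiment ends, look for responses against the control peptide, which may only show up by then. Also compare enzyme-specific cytokines between C and A.

6. Run ELISAs on the priming peptide and its overlapping neighbors, as these signals can rise while the whole-enzyme titer stays flat. Chase mechanisms only once you know which arm changed.

The evidence here is thin, so don't assume that your control suppresses or apply a threefold adjustment. I'd worry less if it had already matched adjuvant alone through your entire schedule.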